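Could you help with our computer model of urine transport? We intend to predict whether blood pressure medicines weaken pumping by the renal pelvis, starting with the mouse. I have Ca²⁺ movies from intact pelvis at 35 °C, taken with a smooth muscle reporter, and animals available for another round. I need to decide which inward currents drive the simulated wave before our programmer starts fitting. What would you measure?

Most people would add one dihydropyridine at 1 µM and treat whatever disappears as the L-type share. Your predictions would then depend on which bottle you opened. Nicardipine at that dose can leave wave rate and reach almost intact, yet isradipine can remove every visible wave. The first may miss Cav1.3, a less sensitive L-type channel, and the second may also be blocking T-type channels.

Run four arms before fitting anything: nicardipine, isradipine, TTA-A2 as a selective T-type blocker, and vehicle on the same schedule. Start with three animals each and use their variability to set final numbers.

Give 1, 10 and 100 nM, then 1 and 10 µM. Let each act for ten minutes and image for five. For any fixed-dose runs, take a ten-minute baseline followed by twenty minutes at 1 µM.

Extract proximal and distal frequency and amplitude separately, expecting to lose about half the waves along the way even without drug. Make a space-time map along the pelvis, divide each wave's distance by the longest in its recording, and multiply by 100. Keep the short waves and use one average per animal. Measure wall motion as well, because you are modelling pumping and irregular contractions can continue without a visible signal.

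If both dihydropyridines suppress waves below 1 µM, an L-type-dependent model is reasonable. If isradipine alone does, label the waves "isradipine-sensitive" and build Cav1.3, T-type and combined versions. Inhibition by TTA-A2 justifies including a T-type current, although it won't tell you what isradipine hit. Don't drop L-type current because waves survive a dose that prevents the 60 mM KCl response, since depolarised channels are easier to block.

The evidence here is thin, so report where your versions' predictions diverge. Your reporter cannot show which cells the drugs affect, and settling the subtype needs cell-specific deletion or dihydropyridine-insensitive mutants.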